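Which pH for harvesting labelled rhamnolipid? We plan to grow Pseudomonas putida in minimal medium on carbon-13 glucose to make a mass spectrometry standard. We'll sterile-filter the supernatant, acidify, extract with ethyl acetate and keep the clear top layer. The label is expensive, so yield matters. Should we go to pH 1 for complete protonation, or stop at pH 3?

Best answer: Acid bursting the cells is no concern, as you'll have filtered them out.

Think instead about what you leave behind. A setting that seems safely strict can push something you need into the rejected portion. Geneticists who cautiously exclude very common variants can lose the evidence that harmful mutations rode along with beneficial ones, and so overestimate adaptation.

Your strict setting is pH 1, and your rejected portion is a heavy interphase between the liquids, probably proteins trapping rhamnolipid. It could cost you a third or more of the batch.

Use pH 3.0, where that layer is slight in minimal medium. Treat it as a target, since the layer is larger again at pH 6, and correct overshoot with NaOH before adding solvent. The water ends up over 98% depleted under either option, so testing it can't distinguish them. Measure the rhamnolipid in the ethyl acetate itself against the starting amount, and save any interphase until the product is accounted for.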